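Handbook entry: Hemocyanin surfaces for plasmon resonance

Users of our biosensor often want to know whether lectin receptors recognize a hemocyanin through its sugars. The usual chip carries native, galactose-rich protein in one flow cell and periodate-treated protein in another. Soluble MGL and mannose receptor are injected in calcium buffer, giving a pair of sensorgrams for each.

Oxidized surfaces still carry sugars, because residues without vicinal diols, including 3-substituted galactose, resist periodate.

1. Reference against a separate blank cell, since subtracting the oxidized cell can remove real binding.
2. Predict receptors individually. Expect mannose receptor responses to shrink and weak MGL responses to grow, possibly through exposure of inner residues.
3. Compare several doses with mock and PNGase F treatments, since the direction can vary. Digestion may leave MGL unchanged.
4. Verify gains with EDTA and competing sugar after reducing aldehydes, to exclude chemical capture.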